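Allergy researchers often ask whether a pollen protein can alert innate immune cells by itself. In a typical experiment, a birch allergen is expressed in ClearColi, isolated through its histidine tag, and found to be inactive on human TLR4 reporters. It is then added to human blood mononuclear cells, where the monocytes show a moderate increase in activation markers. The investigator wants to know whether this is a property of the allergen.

An "endotoxin-free" host still makes other immune stimulants, and polymyxin B resin can greatly reduce their carryover. Agitate each milligram of allergen with 200 µl of washed resin for 8 hours at room temperature, then remeasure the protein. As experience across proteins is scant, test equal doses of original and cleaned material on CD14-rich cells, such as THP-1 NF-κB reporters given TLR4, MD2 and CD14. Even excellent detectors of synthetic TLR2 ligands can otherwise overlook the residue. Aim for baseline signal at the experimental dose, and verify any remaining monocyte activation with mammalian-expressed allergen.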